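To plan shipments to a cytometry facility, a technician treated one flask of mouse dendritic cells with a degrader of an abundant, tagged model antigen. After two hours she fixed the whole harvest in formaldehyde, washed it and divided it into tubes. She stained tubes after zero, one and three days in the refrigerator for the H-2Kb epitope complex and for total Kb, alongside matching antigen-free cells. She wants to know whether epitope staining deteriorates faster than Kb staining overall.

Begin with what produces each background-subtracted reading. The specific signal is S = aE, where E is the number of epitope complexes and a is the signal obtained per complex. The total signal is K = bT, where T counts all Kb molecules and b is their signal per molecule. Hence S/K = (a/b)(E/T).

When living cells given degrader are compared with vehicle controls, this ratio can mislead. Peptides from an abundant antigen can bring additional Kb to the surface, raising T along with E, so division hides part of the induction.

These tubes, however, all came from one harvest that was fixed before it was divided. Degradation, loading and export had stopped, so every tube began with the same E and T. Peptide supply cannot differ between them, and any storage damage appears in a and b.

Ordinary normalization therefore answers the question. With instrument settings held constant, calculate relative retention as (S/K on the later day)/(S/K on day zero). A value near one means that both stains keep equally well. A value reproducibly below one means that epitope staining deteriorates faster.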